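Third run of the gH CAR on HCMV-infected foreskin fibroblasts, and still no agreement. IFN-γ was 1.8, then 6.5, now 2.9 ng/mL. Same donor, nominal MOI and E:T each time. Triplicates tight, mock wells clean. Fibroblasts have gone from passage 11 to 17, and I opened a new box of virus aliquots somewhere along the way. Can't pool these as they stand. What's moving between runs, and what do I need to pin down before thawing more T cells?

My bet is the fraction of cells actually infected. HCMV titre varies with stock and handling, and ageing fibroblasts can shift gH expression further. T cell recovery after thawing is next. Free virions also carry gH and may trigger the CAR directly, so IFN-γ could vary with particle load.

Before thawing more:

- Match the box change to your run dates, and titre both boxes side by side, if any old aliquots remain. Compare viral genomes in saved supernatants by qPCR.
- Infect early and late passage fibroblasts with each box. Measure IE1 at 24 hours and surface gH at coculture time, with an isotype control because HCMV encodes Fc receptors.
- Fix one stock, single-use aliquots, confluence, timing and a narrow passage window.

Next run, test CAR and untransduced cells on purified virions without fibroblasts. If gH is steady, standardise T cell rest and viable CAR-positive counts, and include a stable gH-expressing reference target. Keep the existing runs separate, or analyse log values with run as a block.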